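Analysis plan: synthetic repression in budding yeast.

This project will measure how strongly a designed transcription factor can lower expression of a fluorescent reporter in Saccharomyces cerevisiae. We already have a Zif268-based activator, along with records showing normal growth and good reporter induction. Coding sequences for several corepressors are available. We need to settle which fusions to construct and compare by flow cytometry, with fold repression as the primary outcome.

The usual approach swaps the activation domain for a corepressor, wrongly assuming that a tolerated activator guarantees a tolerated repressor. Zif268 joined to Tup1 or the Sin3 C-terminus can leave no pickable colonies even at moderate expression, probably because its short site also occurs near essential genes. We will therefore build on TetR, whose longer operator is far more selective, and put four tet operators in the reporter promoter. The growth evidence is limited and qualitative, so we will confirm normal colonies within three days before measuring fold repression.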